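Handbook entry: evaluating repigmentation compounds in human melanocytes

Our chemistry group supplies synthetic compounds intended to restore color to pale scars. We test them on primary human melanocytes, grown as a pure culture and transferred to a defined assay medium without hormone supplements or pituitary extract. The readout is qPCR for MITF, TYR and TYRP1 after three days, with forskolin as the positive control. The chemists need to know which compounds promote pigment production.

These cultures contain no keratinocytes, which supply αMSH in skin. A compound that strengthens that signal may therefore show nothing, while forskolin works by raising cAMP directly.

1. Titrate αMSH from 0.02 to 20 nM for each donor, because sensitivity varies. Select the highest concentration that leaves transcripts, tyrosinase activity and melanin at baseline, since strong stimulation could hide amplification.
2. Test every non-toxic compound dose with and without this priming concentration, added simultaneously. This step matters most, because it gives an amplifier something to act on.
3. Include solvent-matched vehicle, priming alone and 20 nM αMSH, to establish that priming is silent and the cells can respond.
4. Calculate 2^(−ΔΔCt) against priming alone for primed wells and against vehicle for the rest, to isolate the compound's contribution.
5. Confirm hits by tyrosinase activity and melanin under priming, because transcripts do not guarantee pigment.

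Support for this approach is narrow and comes from mouse melanoma cells. Keep both arms to learn whether it helps in human cells, and treat 0.2 nM only as a first guess.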